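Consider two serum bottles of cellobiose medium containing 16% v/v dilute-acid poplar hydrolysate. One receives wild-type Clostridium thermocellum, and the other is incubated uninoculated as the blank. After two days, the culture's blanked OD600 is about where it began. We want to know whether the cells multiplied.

Against water, the culture reads T + C, where T is cell turbidity and C is its liquid's absorbance. The blank reads B, so we recorded T + (C − B).

This equals T only if C = B. These cells can lighten hydrolysate, lowering C, so the result can stay flat or turn negative while T rises.

Centrifuging removes T, leaving C. Therefore, T = whole-culture OD − its own supernatant OD, read identically at each time. A rise beyond replicate noise indicates growth. This follows from optics, so verify it with cell counts.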